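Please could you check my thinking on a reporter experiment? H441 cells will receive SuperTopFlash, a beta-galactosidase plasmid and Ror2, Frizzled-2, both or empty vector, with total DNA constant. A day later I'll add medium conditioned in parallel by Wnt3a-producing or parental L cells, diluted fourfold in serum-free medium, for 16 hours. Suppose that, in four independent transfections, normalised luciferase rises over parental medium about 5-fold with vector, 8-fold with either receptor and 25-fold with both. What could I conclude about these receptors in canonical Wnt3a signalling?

SuperTopFlash reports beta-catenin/TCF transcription, and beta-galactosidase corrects for transfection efficiency. Conditioned medium contains many secreted factors, but parallel parental medium supplies essentially the same background, and each transfection is compared with its own control. An alternative explanation would need a factor peculiar to the Wnt3a line that drives this specific reporter through two Wnt-binding receptors. Wnt3a itself is far more plausible.

You could conclude that each receptor modestly enhances canonical Wnt3a signalling, by about 1.6-fold, and that they cooperate when overexpressed in H441 cells. Independent effects would predict roughly 11-fold induction if additive or 13-fold if multiplicative, so a reproducible 25-fold response supports synergy between Ror2 and Frizzled-2.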